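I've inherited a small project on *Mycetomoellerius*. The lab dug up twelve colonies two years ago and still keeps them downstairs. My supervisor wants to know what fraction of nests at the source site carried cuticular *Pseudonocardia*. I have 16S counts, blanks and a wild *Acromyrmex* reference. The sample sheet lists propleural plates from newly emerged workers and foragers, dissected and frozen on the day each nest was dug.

Do these counts represent wild cuticles? I'd doubt it if the workers had come from downstairs, because captive colonies can gain *Pseudonocardia*, however stable the strains of *Acromyrmex* may be. I'd also hesitate over whole ants, whose guts can supply almost the same sequence. But these are plates frozen on digging day. Gut tissue wasn't extracted, and nothing the colonies acquired afterward could affect them. I can do the standard prevalence calculation.

I'll call each colony positive or negative against the blanks and reference, looking at both age groups and accepting clear signals even when they are a minority of reads. I'll check that rarefying doesn't change the calls. Then I'll divide the number of positive colonies by twelve and attach an exact binomial interval.

If none is positive, I'll give the one-sided 95% upper bound, 1 − 0.05^(1/12), or about 22%, assuming independent nests and reliable detection. The answer goes to my supervisor as natural prevalence on the propleural plates at that site when the nests were collected.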